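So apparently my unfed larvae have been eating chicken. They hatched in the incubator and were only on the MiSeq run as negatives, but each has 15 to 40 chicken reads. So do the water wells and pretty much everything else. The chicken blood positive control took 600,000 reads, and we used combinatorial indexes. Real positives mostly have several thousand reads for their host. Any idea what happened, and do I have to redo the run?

You almost certainly don't need to redo it. This looks like cross-talk from your chicken control. With combinatorial indexes, one swapped or misread index can put a read in another valid sample, and 15 to 40 reads is under 0.01% of that control. The other candidate is a trace of chicken DNA or amplicon getting into shared reagents.

To tell them apart, map chicken reads by index pair and demultiplex any unused combinations of your indexes. Reads in combinations that never existed, or higher counts in samples sharing an index with the control, indicate cross-talk. An even spread across real wells with empty unused combinations points to reagents, and a cluster around the control suggests splashing.

Either way, your real positives sit about a hundredfold above background. Demultiplex again with zero index mismatches, then set a cutoff comfortably above the worst negative, say 100 to 200 reads, and report it. Check the negatives for other abundant hosts too, since those can leak the same way. Repeat only samples near the cutoff, or any chicken call that matters, from the extract.

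Next time, use unique dual indexes, clean leftover primers out before pooling, and dilute the control to resemble your samples. Pick a control species your ticks could never have met, so any leakage is obvious. If the pattern implicated reagents, replace those first.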